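An enzymologist would naturally assume that glutathione transferases are best screened with their partner, glutathione. Yet some fungal ones slowly cleave a fluorescent ester without it and appear inactive with it, probably because the two compete for overlapping sites. Others speed up, so the standard mixture hides only certain enzymes.

Neuroscientists meet something similar when looking for a doughnut-shaped pattern in the activity of grid cells, which track position. Keeping the most active moments favours real recordings, whereas sampling randomly favours simulations without rhythms. Strong activity probably marks reliable signal in one and noise in the other.

In both cases, a uniform test suits some entrants and handicaps the rest.

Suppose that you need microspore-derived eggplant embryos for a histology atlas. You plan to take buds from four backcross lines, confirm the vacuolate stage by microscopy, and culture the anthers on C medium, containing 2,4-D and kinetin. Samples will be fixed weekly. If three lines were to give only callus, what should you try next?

Match the parts before answering.

| Case | Entrants | Fixed choice | Tempting error |
|---|---|---|---|
| Enzymes | Transferases | Added glutathione | "Inactive" |
| Grid cells | Datasets | Sampling rule | "No pattern" |
| Anthers | Lines | C medium | "Cannot form embryos" |

The three lines may therefore be underrated, and more anthers would probably bring more callus. Unlike a dataset, though, a culture cannot simply be reanalysed. You need fresh anthers.

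Some eggplant genotypes that form only callus on C medium give direct embryos within a month on another induction medium. The reason is unknown and the evidence comes from one family, so test yours. Use half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and no auxin. Plate three replicates of 15 anthers per line on each medium, and count embryos and callus separately before dropping any line from the atlas.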